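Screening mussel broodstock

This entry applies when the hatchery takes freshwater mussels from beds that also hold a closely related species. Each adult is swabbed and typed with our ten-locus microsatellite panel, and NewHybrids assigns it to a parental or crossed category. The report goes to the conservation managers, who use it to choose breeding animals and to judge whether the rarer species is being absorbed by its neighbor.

1. Record every hybrid assignment as putative. Separate species can evolve equal allele lengths, so ten loci may flag about a tenth of purebred animals and suggest mixing in a bed that has none.
2. Obtain pure references from neighboring and remote beds, since allele frequencies vary geographically.
3. Simulate both parental species and their crosses, and score them with the hatchery settings. Calculate f, the proportion of parentals scored as crossed. Never skip this step, because the rough figure above rests on scant evidence from mammals.
4. For N adults screened, compare the flagged total with N × f. A total within that estimate's uncertainty can be explained by error alone.
5. Check each animal in Structure with K = 2. Mark conflicts as unresolved, because that program can pass true hybrids as pure.
6. Reanalyze in smaller batches and without references. A trustworthy assignment should survive a change of companions.
7. Send flagged animals and references for genome-wide SNP typing before advising permanent exclusion or reporting interbreeding. Recent hybrids should sit between the species on the principal component that separates them.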